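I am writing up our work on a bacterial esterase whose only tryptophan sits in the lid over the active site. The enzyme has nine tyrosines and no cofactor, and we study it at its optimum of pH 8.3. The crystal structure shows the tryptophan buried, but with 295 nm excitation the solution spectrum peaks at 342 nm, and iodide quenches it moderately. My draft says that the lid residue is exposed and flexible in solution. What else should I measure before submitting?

Submitted now, your paper could describe an exposed residue that is really buried. Proteins sometimes lower a tyrosine's pKa from about 10.5 to 8 or below. The ionized fraction is 1/(1 + 10^(pKa − pH)), so a pKa of 8 would give about two-thirds tyrosinate in your buffer. Tyrosinate is excited at 295 nm and fluoresces at 340-345 nm, just where your peak lies. Your iodide slope would then be an intensity-weighted average of different residues.

First, and above all, make an esterase with no tryptophan. Record its spectrum at pH 8.3 with the concentration and instrument settings you used before. Negligible emission means your reading of the peak and slope stands, and you can go directly to the fifth step.

Second, if there is a band, follow the variant's 295 nm absorbance across a pH series, run free tyrosine in parallel, and fit each pKa. A transition near your working pH points to tyrosinate. That evidence is indirect, so check purity and confirm that the protein stays folded across the series. Do not rely on a difference spectrum alone, since the substitution may change the background.

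Third, give the lid a distinguishable signal with 7-azatryptophan. Grow a tryptophan-requiring strain carrying the original gene, wash it, and withhold tryptophan for about 30 minutes. Supply the analogue, then induce.

Fourth, move excitation to 310 nm and detection to about 380 nm. Ordinary esterase should give no band there, and the labelled enzyme should hydrolyse substrate with unchanged kinetics.

Fifth, test flexibility directly by recording anisotropy decay and fitting r(t) = r₀exp(−t/θ). If θ is around 1 ns, the side chain moves independently. If it matches the rotation of the whole enzyme, the side chain is held in place. Even with fast motion, write that the data support exposure, because mobility alone cannot establish it.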